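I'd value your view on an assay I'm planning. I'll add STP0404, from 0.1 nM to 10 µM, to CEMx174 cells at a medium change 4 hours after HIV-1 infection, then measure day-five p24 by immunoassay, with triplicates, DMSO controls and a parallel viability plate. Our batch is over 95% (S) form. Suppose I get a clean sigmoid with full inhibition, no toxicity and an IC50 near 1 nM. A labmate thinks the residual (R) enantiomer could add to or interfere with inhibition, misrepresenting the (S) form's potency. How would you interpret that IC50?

Let's see how much the (R) form could do. At a total concentration of 1 nM, you have more than 0.95 nM (S) and less than 0.05 nM (R). If (R) is inert, the true (S) IC50 is at most 5% below your measurement. If they are equally active, there is no error. Either correction disappears within the roughly twofold variation typical of a five-day infection assay.

For (R) to supply even half the inhibition, it would need to be about twenty times more potent than (S). That seems very unlikely. STP0404 is an allosteric integrase inhibitor, and in this class the (S) configuration positions the carboxylate and tert-butoxy group to fit the pocket at the integrase dimer interface. Inverting that centre should weaken binding.

Could it interfere instead? It would have to compete effectively while outnumbered at least nineteen to one, and then fail to inhibit once bound. That again requires the poorly fitting enantiomer to bind much more tightly. It does reach up to 500 nM at your top dose, but that is far above the part of the curve that sets the IC50, and you see full inhibition without toxicity there.

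I would take the result at face value: (S)-STP0404 inhibits HIV-1 replication in CEMx174 cells with an IC50 of about 1 nM under these conditions. Report it with its confidence interval and the batch's enantiomeric purity, without further purification.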